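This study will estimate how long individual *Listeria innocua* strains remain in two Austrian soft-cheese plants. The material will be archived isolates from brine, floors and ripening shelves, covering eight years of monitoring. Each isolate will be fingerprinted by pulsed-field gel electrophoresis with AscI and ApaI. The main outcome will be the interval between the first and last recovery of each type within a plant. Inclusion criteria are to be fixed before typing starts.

A good AscI pattern will be sufficient for inclusion. Some abundant Austrian dairy types that recur for years yield no usable ApaI pattern, probably as a characteristic of the strains themselves. Demanding two profiles would remove them and understate persistence.

ApaI failures will be cross-tabulated against AscI type and gel run. A few affected isolates will be recast in fresh, well-washed plugs and digested with each enzyme, together with a control known to cut with ApaI. Control failure will trigger correction and a repeat. Successful digestion will lead to two-enzyme typing from fresh plugs.

Where ApaI failure recurs in the affected isolates alone, our first approach will be to compare the whole collection by AscI. The annotation "ApaI non-typeable" will carry no weight in matching, because it spans different sequence types.

For this study, persistence will mean indistinguishable patterns recurring within a plant over at least six months, a definition that also captures reintroduction. Intervals will be calculated with and without the annotated isolates, and the inclusive analysis will be primary.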